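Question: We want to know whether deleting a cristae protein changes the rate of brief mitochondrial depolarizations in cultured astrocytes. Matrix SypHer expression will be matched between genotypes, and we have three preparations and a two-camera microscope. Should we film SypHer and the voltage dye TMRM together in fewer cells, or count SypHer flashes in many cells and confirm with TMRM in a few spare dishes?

Best answer: Most people would worry about unequal amounts of probe, but you are matching expression.

I would look instead at your reliance on the mutant cell to convert an event into something visible. If a manipulation changes that conversion, the reading moves even when the event doesn't. Yeast pheromone, for example, somehow raises fluorescent reporter levels even from promoters that it doesn't regulate, mimicking gene induction.

Your conversion is from a voltage drop to a matrix pH rise. If the deletion impairs it, active mitochondria will look quiet. Fibroblasts missing OPA1 can behave this way, hardly flashing while depolarizing at the usual rate. Results differ among groups, and astrocytes may differ too, so treat it as a possibility to check.

Take your first option, because only paired recordings reveal which depolarizations produce flashes. Titrate TMRM for astrocytes (fibroblast work starts at 20 nM), and make sure that both genotypes load enough to show dips. Acquire both channels at least once per second. Let TMRM define the events, and call one coupled when SypHer rises in the same region within about a frame. Aim for 60–200 events per genotype across your preparations, then report depolarization rate and coupled fraction as two results.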